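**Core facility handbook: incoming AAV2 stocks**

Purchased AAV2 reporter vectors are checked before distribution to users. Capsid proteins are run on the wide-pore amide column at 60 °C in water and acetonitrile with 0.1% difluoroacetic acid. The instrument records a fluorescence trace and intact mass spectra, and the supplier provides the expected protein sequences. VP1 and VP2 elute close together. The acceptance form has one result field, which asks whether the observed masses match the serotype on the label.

1. **Keep the oven at 60 °C.** Heat is a problem when fluorescence areas are used to count VP1 and VP2, because overlap shifts signal between them. This form asks only for identity by mass. Coelution leaves the masses unchanged, so the usual short, hot run is suitable.
2. **Check mass calibration and inject a blank.** The decision depends on accurate masses from this stock, without carryover from the previous one.
3. **Calculate the expected masses.** Use the supplied sequences and allow for usual N-terminal processing, including methionine removal and acetylation, so that normal proteins are not mistaken for mismatches.
4. **Deconvolute spectra across the whole capsid protein region.** VP1 and VP2 differ greatly in mass, so the spectrometer distinguishes them even when they leave the column together.
5. **Compare VP1, VP2 and VP3 with their expected values.** Apply the facility's mass tolerance to all three, since agreement across them gives stronger evidence than a single match.
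6. **Complete the form.** Accept a matching stock and attach its spectra for traceability. Hold any stock with an unexplained mismatch and contact the supplier.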